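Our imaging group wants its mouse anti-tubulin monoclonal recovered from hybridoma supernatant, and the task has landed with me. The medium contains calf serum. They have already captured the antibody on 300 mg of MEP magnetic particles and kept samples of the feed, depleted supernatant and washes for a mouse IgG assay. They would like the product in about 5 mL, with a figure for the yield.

The requested volume worries me first, because it puts the particles at 60 mg/mL. Even in 0.5 M acetate at pH 4, about half the antibody might stay on them. Using 15 mL brings them to 20 mg/mL, where that buffer should release nearer three quarters. The customary 50 mM acetate might not manage a fifth even then, and a lower pH may gain nothing.

Those estimates come from rabbit antibody, and labs do not all agree, so I need a pilot on this clone. I will suspend small portions at 20 mg/mL in 0.05, 0.2, 0.5 and 1 M acetate, all at pH 4, and mix for ten minutes. Mouse IgG in each eluate, divided by that portion's share of feed minus unbound minus wash IgG, gives release. Strong buffer also brings off calf albumin, so I will run SDS-PAGE and avoid judging yield by absorbance.

The bulk gets the mildest buffer with acceptable release. I can neutralise the eluate and concentrate it to 5 mL afterwards.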